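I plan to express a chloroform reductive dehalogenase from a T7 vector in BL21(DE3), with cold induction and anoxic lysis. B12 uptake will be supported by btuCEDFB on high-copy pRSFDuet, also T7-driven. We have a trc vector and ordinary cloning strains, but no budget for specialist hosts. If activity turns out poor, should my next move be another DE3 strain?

Your shortlist seems to assume that a component stops altogether once its normal driver is removed. Often it merely slows, and a little output is enough when something downstream is sensitive. In bacterial CRISPR interference, supposedly inactive guides on the template strand repress ribosomal genes just enough to change antibiotic tolerance.

Your helper may behave comparably, with background transcription across many copies providing transporter for an enzyme short of cobalamin. By insisting on T7 polymerase, you could exclude a better host.

Try the dehalogenase under trc in DH5α, and bring the helper along. That combination can far outperform T7 expression in BL21(DE3), although the ranking is thinly tested. Even native uptake gives useful activity in DH5α, and the helper can roughly double both activity and cobalt loading. Add 1 µM hydroxocobalamin during growth, then induce under nitrogen with iron, cysteine and 1 mM IPTG overnight at 15 °C. Run an empty-helper-vector control alongside, and judge by product per amount of cells.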